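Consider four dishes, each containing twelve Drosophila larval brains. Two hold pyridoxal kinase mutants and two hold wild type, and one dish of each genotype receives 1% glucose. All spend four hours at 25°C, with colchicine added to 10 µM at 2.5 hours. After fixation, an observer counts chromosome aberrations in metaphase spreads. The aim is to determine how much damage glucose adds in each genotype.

Each brain yields the estimate B = 100 × A / M, where A is the number of aberrations and M the number of metaphases scored.

Colchicine supplies those metaphases by removing spindles. If a fraction r of N mitotic cells resists it, then N(1 − r) cells lose their spindles. In three dishes r is near zero, but in mutants with glucose it is about 0.4. The same treatment therefore leaves only about 0.6N spindle-free cells there, and M may suffer.

A useful remedy must lower r while preserving B. Pyridoxal phosphate lowers both, so it fails. Tyrosine lowers r to about 0.2, raising the spindle-free pool to about 0.8N, with no detectable shift in B. To keep the dishes comparable, it follows that all four should contain 1.7 mM tyrosine for the entire incubation.

Because B is a ratio, a smaller M need not bias it, and counts made without tyrosine remain usable.

Finally, test both premises. Measure r by tubulin immunostaining of parallel brains. The constancy of B is only lightly supported, so score a fifth dish containing mutants and glucose without tyrosine.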